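Viability stains are meant to tell parasitologists whether Leishmania has survived a drug. I've been reading that arrested parasites can keep the dye out and stay fluorescent while mostly failing to restart a culture. Why lines differ in this is unknown. What I take from it is that looking intact asks less of a cell than performing does.

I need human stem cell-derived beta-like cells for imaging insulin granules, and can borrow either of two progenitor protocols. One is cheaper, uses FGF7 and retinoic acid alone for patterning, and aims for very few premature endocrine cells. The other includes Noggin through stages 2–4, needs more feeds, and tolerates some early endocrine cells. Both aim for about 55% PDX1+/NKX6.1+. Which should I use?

Those percentages are my viability stain, and making C-peptide is my regrowth. Equal staining could hide very unequal performance, leaving me with little to image. The particular danger here is that, without BMP inhibition, double-positive cells can express intestinal genes and respond very poorly to induction. The first protocol's tidy lack of early endocrine cells says nothing in its defence.

I'll start with the second, at 50 ng/mL Noggin, and keep a small culture of the first alongside, since lines vary. At stage 4 I'll count CDX2+ cells as a fraction of the double-positives. I won't economise by substituting LDN193189 for stage 2 only, which suppresses CDX2 without the endocrine benefit. I'll book the microscope after both cultures have had the same induction and I've counted C-peptide+/NKX6.1+ cells.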